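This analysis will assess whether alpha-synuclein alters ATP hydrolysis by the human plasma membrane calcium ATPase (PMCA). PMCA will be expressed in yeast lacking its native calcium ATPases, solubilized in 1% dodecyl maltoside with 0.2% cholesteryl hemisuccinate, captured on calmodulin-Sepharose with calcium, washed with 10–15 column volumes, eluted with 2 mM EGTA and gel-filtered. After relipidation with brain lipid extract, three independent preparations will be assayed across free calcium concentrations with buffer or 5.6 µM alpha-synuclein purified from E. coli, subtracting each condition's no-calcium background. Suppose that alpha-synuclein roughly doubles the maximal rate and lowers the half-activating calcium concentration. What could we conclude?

We could conclude that alpha-synuclein stimulates ATP hydrolysis by purified PMCA in this lipid environment, increasing both maximal turnover and apparent calcium affinity. A bacterial ATPase carried over with the alpha-synuclein could add to the signal, but its calcium-independent activity is removed by subtracting that condition's own background. To mimic our result, a contaminant would need to switch on at roughly micromolar calcium or below and rival the purified pump's activity, which is very unlikely. The yeast host lacks competing calcium ATPases, and both conditions use the same pump preparation. We will therefore report the fold increase in maximal rate and the shift in half-activating calcium across the three preparations as activation of PMCA.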